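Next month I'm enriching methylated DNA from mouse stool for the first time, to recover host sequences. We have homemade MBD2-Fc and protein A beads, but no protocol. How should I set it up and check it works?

I'd follow the FecalSeq approach (Chiou and Bergey, 2018), which uses MBD2-Fc to capture CpG-methylated host DNA. Extract fresh or promptly frozen pellets without bead beating, since gentle lysis releases less bacterial DNA and keeps fragments long. Include RNase and inhibitor removal steps.

As a starting point, rotate 1 µg MBD2-Fc with 10 µl magnetic protein A beads for 15 minutes in 20 mM Tris pH 7.5, 150 mM NaCl, 1 mM EDTA and 0.05% Tween 20. Wash twice, add up to 1 µg DNA in 100 µl of that buffer, and rotate for 20 minutes at room temperature. Wash twice more, elute with 2 M NaCl, and clean up with SPRI beads. Keep the input and every fraction.

Before using stool, test 1% mouse DNA in E. coli DNA alongside a beads-only control. Try a few protein amounts and washes at 150, 300 and 450 mM NaCl, because homemade preparations vary. Measure mouse B1 or LINE-1 repeats and bacterial 16S by qPCR, aiming for at least tenfold enrichment with enough host recovery for your library. Eluates are often too dilute for Qubit.

If bacterial carryover is high, use less protein or capture again after desalting. If host DNA stays unbound, check protein coupling on a gel. Coverage will favour methylated, CpG-rich regions, so choose amplicons or hybridization capture if you need particular loci.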